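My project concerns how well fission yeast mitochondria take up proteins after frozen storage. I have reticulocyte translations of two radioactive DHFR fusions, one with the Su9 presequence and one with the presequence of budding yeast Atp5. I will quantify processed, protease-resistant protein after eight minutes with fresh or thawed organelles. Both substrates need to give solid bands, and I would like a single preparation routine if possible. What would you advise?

Add Su9-DHFR directly in its untreated lysate, and consider denaturation only for Atp5-DHFR. A shared routine of ammonium sulfate precipitation and 8 M urea could help one substrate while harming the other. The weak Atp5 presequence can benefit from an unfolded passenger. The strong Su9 presequence can lose import, probably because the procedure separates it from cytosolic targeting factors, though that explanation is tentative.

These expectations come from a few fusions and budding yeast mitochondria, so confirm them in your species. Divide each translation equally, denature one half, and import equivalent portions for eight minutes at your working temperature. Have the mitochondria warm and supplied with 2 mM ATP and 2 mM NADH before the precursor arrives, then mix promptly.

Treat with 100 µg/ml proteinase K on ice for half an hour. Run samples lacking membrane potential alongside, because folded DHFR may resist the protease without entering. For each fusion, pick the preparation with more protected mature signal in absolute terms, which counts precipitation losses too. Use that choice for both fresh and thawed organelles.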